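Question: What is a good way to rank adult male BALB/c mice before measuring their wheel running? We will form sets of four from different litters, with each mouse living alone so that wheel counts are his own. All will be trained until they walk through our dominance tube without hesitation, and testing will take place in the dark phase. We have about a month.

Best answer: People will warn that this anxious strain may freeze in the tube, but your training criterion deals with reluctance to cross it. I'd look at the fact that the contestants lead wholly separate lives. Wherever opponents have never worked out who yields, a quick trial still returns a winner, yet it is probably too slight an experience to make that result last.

In C57BL/6J males, strangers that meet only in the tube can go on exchanging ranks for about a week. Your wheel cages create the same separation, so you risk plotting running distance against noise and missing a real association. I can only suspect this for BALB/c, particularly as results already differ from lab to lab.

The approach to try is territorial experience before ranking. House the males singly for five to seven days, then let every pair meet twice, once on each animal's home ground. Use dim red light and sessions of 30 to 60 minutes, separating them if injury threatens. Record each male's share of the defensive behavior. In C57BL/6J that predicts low rank where attacks and weight don't, but you'll need to confirm it.

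Keep some time-matched sets for tube testing only, and give all sets two round robins daily for at least seven days. If the encounters help, the sets that had them should show fewer reversals than the tube-only sets. Accept a hierarchy only when it beats coin-flip simulations and survives four round robins unchanged.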